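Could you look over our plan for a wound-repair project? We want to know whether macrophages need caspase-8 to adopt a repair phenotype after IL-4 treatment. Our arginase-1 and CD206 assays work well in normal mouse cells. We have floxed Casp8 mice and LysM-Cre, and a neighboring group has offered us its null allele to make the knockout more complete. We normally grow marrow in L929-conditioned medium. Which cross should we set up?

Decline the null allele. With only one copy to excise, progenitors may lose caspase-8 too soon and die, so your L929 cultures could contain mostly cells that escaped Cre.

Breed flox/flox LysM-Cre mice and differentiate their marrow in 100 ng/mL recombinant M-CSF, alongside Cre-negative littermate marrow. This can work without necroptosis rescue, letting you study polarization with RIPK1 and RIPK3 signaling intact.

Success varies among groups, and the mechanism remains a hypothesis. Before adding IL-4, check a trial batch for yield, macrophage markers and caspase-8 loss by PCR and immunoblot.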